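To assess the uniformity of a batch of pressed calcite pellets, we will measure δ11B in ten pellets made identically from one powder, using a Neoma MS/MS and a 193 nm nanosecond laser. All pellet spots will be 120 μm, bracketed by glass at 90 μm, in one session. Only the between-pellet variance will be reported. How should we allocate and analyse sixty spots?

I paused at the unequal treatment of sample and calibrant, which can leave an offset that normalisation misses. With this spectrometer, a carbonate beam larger than the glass beam drives δ11B upward, despite the fall that plasma loading predicts. An absolute value would call for equal diameters, whatever the ablation rates.

To distort a variance, though, the offset must differ among pellets. Yours share one material, one preparation and one beam size, so they should all shift together, and adding a constant leaves a variance unchanged.

Keep the proposed settings. Take six spots per pellet, in randomised order between regular glass brackets, and use one-way analysis of variance to separate between-pellet variation from repeatability.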